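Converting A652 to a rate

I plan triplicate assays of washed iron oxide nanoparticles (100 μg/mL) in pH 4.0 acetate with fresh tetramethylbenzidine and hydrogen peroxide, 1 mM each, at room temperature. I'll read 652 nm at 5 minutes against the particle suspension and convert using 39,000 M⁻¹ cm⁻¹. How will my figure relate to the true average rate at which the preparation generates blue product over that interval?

I'm measuring light lost at 652 nm, which comes from the blue TMB charge-transfer complex plus absorption and scattering by the particles. A matched suspension blank removes the particle contribution, and 39,000 M⁻¹ cm⁻¹ is the appropriate coefficient for the blue product.

What would I see if the particles were inactive? Peroxide can oxidise TMB unaided, and my blank doesn't subtract that. But with fresh reagents at 1 mM, pH 4 and room temperature, I'd expect roughly thousandths of an absorbance unit in five minutes. That matters only if my signal is barely above the blank.

Could I lose blue product before reading it? Further oxidation gives the yellow diimine, but that becomes important when unreacted TMB runs low or the mixture is strongly acidified. Even an absorbance of 1 represents only about 26 μM complex in a 1 cm cell, using roughly 5% of the TMB and 3% of the peroxide. The large TMB excess favours blue. I could also get a mismatch if the particles settled differently in sample and blank, but over five minutes, with both mixed before reading, that should be small.

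My figure should therefore be close to the true average rate of blue product formation. I divide the corrected absorbance by 39,000, the path length in centimetres and 300 seconds, so an absorbance of 0.39 over 1 cm gives 33 nM/s, or 2 μM/min. Any slowing during the interval would put this below the initial rate, but it would still be the average I wanted.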